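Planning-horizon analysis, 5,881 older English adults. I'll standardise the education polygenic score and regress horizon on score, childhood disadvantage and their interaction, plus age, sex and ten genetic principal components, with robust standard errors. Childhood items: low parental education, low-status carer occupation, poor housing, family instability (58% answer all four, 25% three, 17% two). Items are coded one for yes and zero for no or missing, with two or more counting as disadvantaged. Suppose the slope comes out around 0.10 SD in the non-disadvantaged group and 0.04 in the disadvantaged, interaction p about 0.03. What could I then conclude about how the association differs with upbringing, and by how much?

If this result proved misleading despite sound adjustment, the natural step to revisit would be the coding of missing answers as no. Neither principal components nor robust errors can detect disadvantaged people placed in the wrong group. However, the 58% with complete answers are unaffected, as is anyone already reporting two adversities. Misplacement requires one reported adversity plus a hidden one, or two hidden ones.

As a rough illustration, if 10% of those answering three items and 20% of those answering two were misplaced, that would be 6% of the sample, or around a tenth of the non-disadvantaged group. Mixing in their shallower slope would make a true 0.107 look like 0.10, slightly understating the gap. To create the whole gap instead, they would need a slope near 0.6 while everyone else had 0.04, which is implausible. Multiple imputation would provide a check, but is unlikely to change the reading.

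A second possibility is that the groups differ in age or ancestry, and that the score's slope varies with those characteristics. Adjusting for main effects does not remove this. Yet even a five-year age difference would require the slope to change by 0.012 per year to explain the gap, which is very large against a slope of 0.10. Adding score-by-covariate and disadvantage-by-covariate terms would check this directly.

The result would therefore support a modestly weaker association between the score and planning horizon among people reporting childhood disadvantage, by about 0.06 SD of horizon per SD of score. A p of 0.03 implies a standard error near 0.028 and a 95% interval of roughly 0.006 to 0.11. The point estimate is a 60% shallower slope, but the difference could be anywhere from slight to complete flattening. This describes how the association varies, without establishing that upbringing causally suppresses genetic effects.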